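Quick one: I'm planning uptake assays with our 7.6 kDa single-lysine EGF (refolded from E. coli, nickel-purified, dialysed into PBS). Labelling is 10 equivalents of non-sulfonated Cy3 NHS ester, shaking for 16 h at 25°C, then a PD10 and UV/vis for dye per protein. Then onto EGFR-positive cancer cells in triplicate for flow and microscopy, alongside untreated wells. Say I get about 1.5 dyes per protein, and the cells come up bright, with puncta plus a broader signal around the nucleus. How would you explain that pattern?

Non-sulfonated Cy3 is hydrophobic, so in PBS it can aggregate and stick to protein, and a PD10 won't reliably remove dye travelling in either form. UV/vis then counts it whether or not it is covalently attached. Your EGF has two amines, the lysine and the N-terminus, so 1.5 dyes per protein is possible, but it doesn't establish purity. One attached dye plus only about 5% of your input carried over would give the same number, with a third of the dye free to enter cell membranes.

I'd therefore suspect a mixture. The puncta are probably Cy3-EGF in endosomes, while the broader signal could well be carried-over dye staining internal membranes such as ER and mitochondria. Real EGF also reaches perinuclear late endosomes and lysosomes, though that usually looks vesicular in a confocal section. Flow adds both signals together, and untreated wells only measure autofluorescence, so you can't yet read brightness as receptor uptake.

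Run the conjugate on a Tricine SDS gel and scan it before fixing, looking for fluorescence running ahead of the protein. On cells, include competition with 100-fold unlabelled EGF and a hydrolysed dye-only control. Receptor-mediated signal should largely disappear with competition, whereas free-dye staining will remain. If it does remain, purify by reverse-phase HPLC, or relabel with sulfo-Cy3, which is much easier to remove and doesn't readily cross membranes.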